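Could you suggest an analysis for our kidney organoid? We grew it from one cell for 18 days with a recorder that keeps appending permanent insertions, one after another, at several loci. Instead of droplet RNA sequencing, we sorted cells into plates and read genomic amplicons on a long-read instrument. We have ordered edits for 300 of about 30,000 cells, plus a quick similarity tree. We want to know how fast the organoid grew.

Your readout still yields ordered, irreversible edits, so plan to infer branching and timing jointly. Freezing the similarity tree while an editing model re-dates it can inflate growth twofold or more, possibly because wrongly grouped cells force early divisions.

Use SciPhy in BEAST 2 with a rate for each locus, unequal insertion probabilities and a birth-death-sampling model originating 18 days before harvest. Should that prove too slow, build an order-aware UPGMA tree, scale its branches by 18/(root height), and fit growth with those dates untouched. That fallback ignores tree uncertainty, may date splits early, and needs steady editing without early saturation.

Estimate the sampling fraction, because imposing the counted 0.01 can shift growth too. Run that fixed value only for comparison.

Report r, birth minus death, with its interval. Check exp(18r) against 30,000 and ln(2)/r against measured doubling times. If you model slowing growth, confirm both the final size and the early doubling time. Support for this ranking of methods is limited, so counts from sister organoids at several ages would be a useful test.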